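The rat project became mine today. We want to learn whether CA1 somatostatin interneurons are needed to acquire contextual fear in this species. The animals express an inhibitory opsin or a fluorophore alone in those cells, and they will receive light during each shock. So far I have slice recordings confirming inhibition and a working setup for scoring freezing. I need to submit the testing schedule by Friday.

Ordinarily I would test without light and call low freezing a learning failure. That could miss an existing memory. Silencing disinhibits some pyramidal cells, probably favoring their recruitment, and natural cues may later struggle to reactivate them unless I silence the interneurons again.

I'll therefore schedule shock-free sessions a day after training, with two minutes unlit, three lit at the training settings, and two unlit. Every rat gets both the conditioning box and a clearly different one, in counterbalanced order, followed by the ordinary recall test. The new box matters because natural recall can mask evoked freezing. The old one matters because retrieval might need the context too.

My measure is percent freezing under light minus the opening baseline, compared with identically treated fluorophore rats. I'll also test light before conditioning and include opsin rats shocked without it. If freezing rises and falls only after pairing, a fear association formed, although the light-driven state itself could be its cue.

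The evidence comes from mice and differs among labs. I have to find out whether it holds in our rats before claiming an acquisition deficit.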